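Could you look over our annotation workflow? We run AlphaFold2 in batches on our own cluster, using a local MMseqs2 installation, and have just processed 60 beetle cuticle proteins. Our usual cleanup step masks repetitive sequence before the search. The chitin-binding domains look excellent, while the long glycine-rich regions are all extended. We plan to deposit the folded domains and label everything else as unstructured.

Hold those labels until you have plotted non-gap alignment depth along each protein. Masking withholds the repeats from the search, and AlphaFold2 tends to draw unaligned repeats as coil. Removing the mask may be insufficient, because MMseqs2 can miss these regions anyway.

Wherever the repeats are shallow, rerun them unmasked with Jackhmmer, which sometimes finds hundreds of times as many sequences. Use fragments under about 1,000 residues with domains intact. Pool hits from UniRef90, small BFD and MGnify, initially requiring 50% query coverage and 20% identity. Ease the coverage requirement if it discards chitin-binding homologues.

Support for this approach is limited, so verify on a few proteins that depth rises over the repeats before committing the cluster. Generate five Amber-relaxed models per fragment with eight ensemble passes, then repeat independently.

Record both searches, including each domain's depth and pLDDT. Label recurring topologies as candidates that depend on the alignment and need experimental testing. The added hits may share only composition, and some of your repeats may really be disordered.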